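Anyone attaching a maleimide dye would take a glowing protein as proof that its cysteine was labelled. My reading says otherwise. When the cysteine is blocked by a disulfide, extended incubation puts dye on amines, and the mislabelled protein can still work in an assay.

I also read about digesting transfer RNA into nucleosides for measurement. Some elaborately modified uridines come out partly as an unidentified heavier compound, probably produced by the cleavage itself, and so read low. I take from both that a step trusted to do one job can quietly produce something else.

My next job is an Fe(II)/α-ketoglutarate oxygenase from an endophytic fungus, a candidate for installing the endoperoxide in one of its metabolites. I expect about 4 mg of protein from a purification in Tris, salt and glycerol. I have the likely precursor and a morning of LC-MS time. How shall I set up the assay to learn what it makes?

What could keep reacting after my intended step is over? The peroxide is as open to unplanned chemistry as those amines and uridines, and the textbook 50–100 µM Fe(II) would leave plenty of metal loose to supply it. That metal probably ruptures the O–O bond. I could see little endoperoxide and assign the enzyme a rearranged product. Searching for extra masses, as one would with the RNA, won't help, because this isomer weighs the same.

So my first reaction gets no iron beyond what copurifies. It will contain 10 µM enzyme, 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate, at pH 7.5 and 30 °C. A twin with 100 µM FeSO₄ is for comparison only. If the twin shows a different peak at the same mass, I will regard that as the probable artifact and pursue the other.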